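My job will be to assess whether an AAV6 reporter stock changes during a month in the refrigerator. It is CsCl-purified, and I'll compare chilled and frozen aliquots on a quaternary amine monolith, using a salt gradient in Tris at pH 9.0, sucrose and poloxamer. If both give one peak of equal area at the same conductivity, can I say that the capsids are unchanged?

That claim would hang on a single coordinate. An altered form can arrive where the familiar one does, and the detector simply adds them up. I remember this from self-cleaving DNA, where intact strands can fold, keep pace with shorter cut strands on a gel, and be mistaken for product.

What could keep pace with my normal capsids? In AAV8, some full particles have the VP1 N-terminus on the outside. Their genome and CsCl banding are normal and their deamidation is only a little higher, yet they seem to transduce less well. If my aliquots differed in such particles, matching traces could make me declare stability wrongly. I don't know that refrigeration creates them, or how AAV6 behaves, so I could claim only that this method saw no change.

My buffer has no magnesium, and that is the condition in which the AAV8 forms largely merge. At 10 mM MgCl₂, the exposed ones come off as a later peak. I'll try both aliquots at 2, 5 and 10 mM, neutralizing fractions promptly. Whether or not a late peak appears, I'll test intact particles with an antibody to the VP1-unique region, beside a positive control heated at 60°C for 15 minutes.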